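Dear student,

A sensor builder naturally expects a targeting peptide to carry a working probe into mitochondria. Yet one NADPH probe fails to accumulate there when a long linker joins its halves. Shortening the linker permits delivery, although the reason is unknown.

Gene editors have comparable trouble with Cas13, an enzyme steered by guide RNAs. Their standard guides remain largely nuclear, away from cytoplasmic targets, and so seem feeble. Making something evidently does not ensure its arrival. Now consider your proposal.

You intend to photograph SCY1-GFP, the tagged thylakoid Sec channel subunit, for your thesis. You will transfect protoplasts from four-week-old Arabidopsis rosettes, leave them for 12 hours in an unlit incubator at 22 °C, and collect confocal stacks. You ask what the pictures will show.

Your fusion is the traveller here, and the stroma is where it will be left waiting. Expect almost no correlation with chlorophyll, which could persuade you that the tag spoils targeting.

Unlike those researchers, you need no new construct. SCY1 enters chloroplasts in darkness but needs light to reach thylakoids, probably because insertion requires a stronger proton motive force. Raise the plants on a reversed 12-hour light, 12-hour dark cycle, and incubate the protoplasts overnight under those same lights, during the plants' day. The correlation should then be around 0.7. Keep one plate dark on purpose, and your figure can show import and thylakoid delivery as separate steps.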